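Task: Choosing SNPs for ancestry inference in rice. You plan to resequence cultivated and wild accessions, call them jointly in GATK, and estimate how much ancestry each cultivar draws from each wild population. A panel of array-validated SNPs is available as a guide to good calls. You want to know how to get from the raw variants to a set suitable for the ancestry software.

**Possible trouble:** Training variant quality score recalibration (VQSR) on the untouched panel can include markers that are poorly called in your data. In tomato, hard-filtered markers with a slightly higher prior match a high-coverage, hard-filtered benchmark better, among SNPs where methods disagree. That result has not been shown for rice or for clustering with a whole callset.

**Procedure:**

1. Locate the panel in your raw joint calls. Discard markers with QD < 2, FS > 60, MQ < 40 or SOR > 3.
2. Make the remainder the VQSR training and truth set, at a 95% prior (about Phred 13).
3. Apply the model to all raw calls at the 99.9% tranche.

**Check:** Repeat with the untouched panel, holding prior and tranche constant. Compare SNPs unique to that run with shared SNPs of similar allele frequency and missingness, using linkage disequilibrium or replicate concordance.

**Decision:** If the extras are plentiful and equally good, validate several, especially from wild accessions, and retain the extras if confirmed. If they are scarce or noisier, infer ancestry from the cleaned run.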